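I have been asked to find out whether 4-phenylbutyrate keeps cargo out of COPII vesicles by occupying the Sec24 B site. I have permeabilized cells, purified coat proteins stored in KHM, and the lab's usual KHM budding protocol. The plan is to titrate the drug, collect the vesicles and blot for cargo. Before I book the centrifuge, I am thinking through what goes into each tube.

A quick run could make the drug look weaker than it is. KHM contains about 110 mM acetate, which binds the B-site arginines that recognize the carboxylates of export signals and 4-phenylbutyrate. My drug has only millimolar affinity, so that excess could compete with it and lower baseline capture too. I will use 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2 for the reaction and final membrane wash, exchange my proteins into chloride, and balance the drug's sodium with NaCl. The size of the interference is unknown, so I will compare both buffers at equal ionic strength, with and without drug.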